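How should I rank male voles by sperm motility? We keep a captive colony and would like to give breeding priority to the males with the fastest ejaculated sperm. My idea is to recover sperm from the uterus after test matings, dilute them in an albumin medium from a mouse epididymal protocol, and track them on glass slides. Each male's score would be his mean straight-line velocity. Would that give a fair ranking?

In mice, sperm fresh from the uterus mostly stick to glass by their heads, even in albumin media that leave epididymal sperm free. Voles could differ, but find out before scoring anyone. A male with half his sperm tethered would get about half his proper score, so you might end up ranking stickiness. Telling the software to skip those cells scores only part of his ejaculate.

Make up 0.5% (w/v) agarose in purified water, spread it on slides and coverslips, and allow them to dry overnight. Then run a single fresh vole ejaculate on both coated and plain glass, with your own medium and the same depth, around 20 µm. Go through about 200 motile cells on each and note how many have a lashing tail but an anchored head. That tells you what benefit, if any, the coating brings in voles. The tails should look no less energetic on it.

Choose a surface on which few fresh sperm attach, use it at one depth for every male, and rank them with their attached fractions listed beside their scores.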